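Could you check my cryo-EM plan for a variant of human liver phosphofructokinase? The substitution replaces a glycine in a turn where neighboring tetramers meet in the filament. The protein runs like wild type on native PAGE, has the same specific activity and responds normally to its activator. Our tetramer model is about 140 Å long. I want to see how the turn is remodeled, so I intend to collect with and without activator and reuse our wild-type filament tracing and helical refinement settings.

Results like yours arise whenever the tetramers work, provided they can catalyze and respond to activator without stacking. Slow gel bands show association in the gel, but do not establish that long filaments exist on a grid. Your sample could therefore freeze almost entirely as free tetramers, which a tracer would miss. Because the glycine lies at the contact, plan for single particles first.

1. Examine the turn in the wild-type filament. A residue that supports backbone contacts or reorients on assembly belongs to the interface, even outside the main contact loop.

2. Melt both proteins side by side, with a nonpolymerizing control if you have one. Calculate ΔTm = Tm(variant) − Tm(wild type). A drop of several degrees or more strengthens the warning. There is no cutoff, because a destabilized domain also melts early.

3. Make your first pick a blob pick at tetramer size. This is the change that matters most. Use a box 1.5–2 times the longest axis, which gives 210–280 Å. Add a larger pick for pairs of tetramers, and impose no helical symmetry.

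4. Inspect raw micrographs and reference-free classes, and add tracing only if you see filaments. If you see none, compare wild type frozen at the same concentration in the same buffer. A concentration series or mass photometry can help separate weak association from grid damage.

5. Check that the protein stays soluble with activator, then screen that condition separately. A ligand can bring back short filaments or cause precipitation.

The imaging evidence behind this advice is preliminary and comes from another enzyme. Some interface variants still polymerize, so let your screening images decide the final workflow.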